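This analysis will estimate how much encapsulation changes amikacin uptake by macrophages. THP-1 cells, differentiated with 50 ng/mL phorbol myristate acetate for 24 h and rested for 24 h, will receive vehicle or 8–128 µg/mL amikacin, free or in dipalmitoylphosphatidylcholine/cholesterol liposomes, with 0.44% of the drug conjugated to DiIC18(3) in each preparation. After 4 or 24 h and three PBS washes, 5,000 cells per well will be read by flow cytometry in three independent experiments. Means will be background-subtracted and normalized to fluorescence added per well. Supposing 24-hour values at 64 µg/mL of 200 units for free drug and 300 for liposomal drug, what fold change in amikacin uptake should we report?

DiIC18(3) is a membrane dye with two 18-carbon chains, whereas amikacin is a very polar polycation that enters cells slowly, mainly by pinocytosis. Attaching the dye gives the drug a lipid anchor. In the free preparation, the conjugate will insert into cell membranes or aggregate, and will resist PBS washing. In the liposomal preparation, it will sit in the bilayer and follow the lipid.

Labelling only 0.44% of the drug does not help, because those molecules supply all of the signal. Nor does the error cancel between groups. It probably inflates the free-drug value greatly, making encapsulation look less beneficial, and neither background subtraction nor normalization to added fluorescence corrects it.

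We will therefore report no fold change in amikacin uptake from these values. The ratio of 300 to 200, or 1.5, describes only cell-associated conjugate fluorescence, and the true advantage could be considerably larger. To obtain it, we will repeat the exposures with unlabelled amikacin and measure drug in washed cell lysates by LC-MS/MS, normalized to cell number or protein.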